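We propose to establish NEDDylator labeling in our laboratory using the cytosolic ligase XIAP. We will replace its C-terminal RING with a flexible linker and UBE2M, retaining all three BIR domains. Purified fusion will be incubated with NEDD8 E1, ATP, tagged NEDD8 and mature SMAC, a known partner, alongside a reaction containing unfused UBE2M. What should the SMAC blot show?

**Review.** Labeling through chance collisions is the obvious concern, and the unfused control covers it.

The design removes one domain and keeps everything else, which can backfire when something retained hampers the remainder. Infected mice, for unknown reasons, can likewise fare worse without one T cell subset than without both. Among NEDDylators, the warning comes from the multipass ligase AMFR, whose RING deletion is expressed but nearly inactive, although short cytosolic fragments work. Such ligases call for a truncation panel judged by transfer.

That problem requires retained material that interferes with binding or labeling. XIAP, however, is soluble and has no membrane region. Its terminal RING comes away whole, its BIR domains bind SMAC without it, and this is the established arrangement for an XIAP NEDDylator.

Expect slower-migrating, NEDD8-modified SMAC with the fusion and much less with unfused UBE2M. Proceed with the single construct as proposed.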